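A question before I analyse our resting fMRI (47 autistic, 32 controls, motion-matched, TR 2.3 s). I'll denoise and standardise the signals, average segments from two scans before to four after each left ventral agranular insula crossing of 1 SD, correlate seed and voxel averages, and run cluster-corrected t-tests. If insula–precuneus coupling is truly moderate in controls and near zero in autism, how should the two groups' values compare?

Your final number compares the shapes of two seven-point waveforms, each covering about 14 seconds, so it helps to follow what survives into them. Selecting insula crossings guarantees a rise and fall in the seed average. In the precuneus, activity tied to those events survives averaging, while unrelated activity shrinks roughly with the square root of the event count. Because you select on the seed alone, an uncoupled voxel acquires no systematic bump.

The correlation then discards amplitude, which raises the possibility that a tiny response in autism could score as highly as a moderate one in controls. That would require enough events to average away nearly all the noise. A typical resting run supplies perhaps 10 to 30. As a rough estimate, an underlying correlation of 0.4 would then yield about 0.6 to 0.8, whereas 0.05 would yield about 0.1 to 0.2. The scale is stretched, but the groups remain apart.

Seven autocorrelated points also make individual values noisy, so an uncoupled participant could easily score plus or minus 0.5. Those chance values have either sign and average towards zero. With 47 and 32 participants, the standard error of the group difference should be roughly 0.1, well below the expected gap.

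Shared motion or respiratory fluctuations could also survive averaging if they trigger crossings, lifting both groups. To erase the contrast, though, they would have to rival the controls' real coupling or be much stronger in autism. After denoising and motion matching, you have no particular reason to expect that.

You should see clearly positive insula–precuneus values in controls and widely scattered values centred near zero in the autistic group, giving a controls-greater-than-autism difference. It has a good chance of surviving cluster correction if it covers a reasonable area. Fisher-transform the values before testing, and describe them as event-triggered waveform similarity, since the control values will probably exceed ordinary whole-run correlations.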